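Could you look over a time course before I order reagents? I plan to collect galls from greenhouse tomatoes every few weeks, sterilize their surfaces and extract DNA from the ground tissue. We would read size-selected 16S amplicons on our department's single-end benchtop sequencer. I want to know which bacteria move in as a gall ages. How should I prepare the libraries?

Put blocking oligos against both tomato chloroplast and mitochondrial rRNA genes into the first PCR. Bacterial primers copy those genes too, so on any sequencer, expect over 90% host reads from these galls, even with chloroplast-discriminating V5–V7 primers and size selection. Blocking lifts the bacterial share roughly twentyfold, although tomato keeps the majority.

Each oligo should match tomato exactly, match bacteria poorly and end in a 3′ C3 spacer so that it cannot be extended. My first try would be five to ten times the primer concentration, tuning that and the annealing temperature from there. Use V5–V7 primers, 799F/1193R, at every harvest, since switching regions could masquerade as succession.

Labs have had uneven success with blockers, so sequence a few extracts with and without them. Look for a larger bacterial share and no consistently missing taxa at equal bacterial depth. Once that holds, fix the protocol for the whole series, and order at least 10,000 reads divided by your lowest bacterial fraction for each gall.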